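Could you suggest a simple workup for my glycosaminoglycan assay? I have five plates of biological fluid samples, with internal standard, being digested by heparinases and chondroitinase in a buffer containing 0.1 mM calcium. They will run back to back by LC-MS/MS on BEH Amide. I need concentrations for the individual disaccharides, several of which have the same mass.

Most people would just heat, filter and inject, keeping nonvolatile additives away from the source. That stops the enzymes, but dissolved calcium passes through the filter. Even at about your level, BEH Amide separation is reported to decay quickly unless EDTA is added, and merging isomers can read too high.

Treat samples, calibrators and blanks alike:

1. Let digestion finish, since the enzymes use calcium. Then protect the column with EDTA at 2.5 mM final, adding digest volume × 2.5 / (stock mM − 2.5). Confirm that this exceeds the calcium and magnesium from buffer and specimen together.
2. Seal, hold at 95 °C for 10 minutes, and spin at 3,400 × g for 5 minutes.
3. Spin the supernatant through 30 kDa regenerated cellulose. Avoid polyethersulfone and polypropylene filters, which can shed PEG-like material.
4. Dilute 1:1 with acetonitrile in glass inserts.

The evidence is thin and calcium's role is presumed, so watch resolution in a repeatedly injected pool. If suppression worries you, compare signals with and without EDTA on a spare column.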